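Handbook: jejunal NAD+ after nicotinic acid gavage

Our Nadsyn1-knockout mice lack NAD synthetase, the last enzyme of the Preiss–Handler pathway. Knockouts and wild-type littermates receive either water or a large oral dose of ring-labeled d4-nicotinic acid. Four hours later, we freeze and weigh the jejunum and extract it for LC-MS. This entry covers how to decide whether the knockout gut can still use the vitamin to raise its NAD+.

Judge the response by the absolute rise in total NAD+ over vehicle, including unlabeled NAD+. Nicotinic acid can become its riboside (NAR), whose labeled base BST1 swaps for endogenous nicotinamide. The resulting nicotinamide riboside (NR) makes unlabeled NAD+ without synthetase, so counting label can miss nearly everything.

1. Quantify M+0 through M+4 per milligram, correcting for natural abundance, because percentages hide pool growth.
2. Within each genotype, calculate Δ = mean(dosed) − mean(vehicle), with confidence intervals, for unlabeled, labeled and total NAD+. Only this subtraction separates an unlabeled gain from the resting pool.
3. Confirm that wild types gain mainly M+3, which shows that the tracer works. Redox cycling removes the fourth deuterium.
4. Measure NAR, NR and nicotinamide isotopologues in the same extracts to find where label leaves. A positive Δtotal close to ΔM+0, with more labeled NAR and unlabeled NR, supports base exchange.
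5. Report the route as provisional, because animal evidence is limited. Assigning it to BST1 requires that deleting BST1 as well abolishes the rise.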